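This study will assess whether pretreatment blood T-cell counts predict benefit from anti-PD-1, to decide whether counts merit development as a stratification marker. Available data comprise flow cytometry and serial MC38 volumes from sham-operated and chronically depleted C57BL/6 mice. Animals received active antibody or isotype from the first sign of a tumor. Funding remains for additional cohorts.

**Rationale.** Existing curves will not be used to reject the marker. Just-palpable MC38 can respond despite severe lymphopenia, so counts may appear irrelevant under early treatment. Adjustment for baseline volume cannot correct this.

**Selection of conditions.** Because the responsiveness of larger tumors varies between laboratories, both hosts will enter an isotype-controlled monotherapy pilot spanning several sizes, including 100–200 mm³. A size that discriminates between hosts will be adopted. Failing that, chemoradiotherapy will precede blockade. Where advanced tumors resist monotherapy, this can produce antibody benefit in shams but not in severely lymphopenic animals, probably by making T-cell expansion limiting.

**Contingency regimen.** Depleted hosts will receive anti-Thy1.2 (200 µg, intraperitoneal) one week before thymectomy. Counts below 20% of normal will be confirmed six weeks after surgery. All mice will receive 100,000 MC38 cells subcutaneously in the thigh and be randomized within host at 100–150 mm³ (length × width²/2). On that day, day 0, all arms will receive local irradiation (12 Gy, body shielded) and cisplatin (4 mg/kg, intraperitoneal). Anti-PD-1 or isotype (10 mg/kg, intraperitoneal) will follow on days 2, 5 and 8. Tumors will be measured three times weekly until approved humane endpoints.

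**Qualification.** Supporting evidence is sparse, so a local pilot must show temporary growth delay and clear additional antibody benefit in shams. Absent benefit will be classed as uninformative. Equal benefit across hosts will prompt a more stringent setting.

**Analysis.** A mixed model of log volume, with mouse-level random effects, will test host × treatment × time. The marker will then be evaluated in a fresh cohort by substituting baseline count for host.

**Reporting.** All tested conditions will be disclosed. Findings from the contingency regimen will be restricted to blockade after chemoradiotherapy and will not establish a threshold for patients or aged animals.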